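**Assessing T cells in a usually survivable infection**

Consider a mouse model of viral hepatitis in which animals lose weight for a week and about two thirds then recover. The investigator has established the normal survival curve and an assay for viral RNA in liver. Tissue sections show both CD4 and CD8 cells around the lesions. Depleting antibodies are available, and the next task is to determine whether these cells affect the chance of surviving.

The choice of groups matters most. Allocate mice concurrently to isotype control, CD4 depletion, CD8 depletion and double depletion. Screening with the double treatment alone presumes that removing more cells produces a larger effect. Yet the subsets regulate each other and can damage tissue, and animals deprived of both may fare significantly better than those deprived of one.

Base enrollment on the single depletions. Starting from 67% survival, with 80% power and three corrected comparisons, detecting a reduction to 20% requires around 25 animals per group. A reduction to 40% requires 70–80. Add several animals for liver cell counts to establish that targeted cells disappear and untargeted cells persist.

Continue treatment throughout convalescence, recording weight every day. Collect liver for viral RNA near day 21, because a clearance defect may be invisible at the end of the first week. These terminal samples exclude animals that died earlier.

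Apply a log-rank threshold of 0.05/3 to each comparison with control, and also test double against single depletions with a multiplicity correction. To estimate the interaction, add the surviving proportions of the control and double groups and subtract those of the two single groups. For its approximate standard error, calculate S(1−S)/n for each group from its surviving proportion and size, sum the values, and take the square root.

A survival change in either direction warrants further work. Delayed weight recovery or clearance alone suggests a role in resolution. End the inquiry only if all three confidence intervals exclude effects of interest. When single depletion is worse than double, replicate the finding and score liver damage, since more damage without more virus suggests immunopathology. Also assay early IgG and circulating interferon gamma, which CD4 depletion may reduce.

Findings vary between laboratories, and the reversal derives from one model lacking type I interferon signaling. Identify your own model's pattern by comparing survival, weight and late virus in every group.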